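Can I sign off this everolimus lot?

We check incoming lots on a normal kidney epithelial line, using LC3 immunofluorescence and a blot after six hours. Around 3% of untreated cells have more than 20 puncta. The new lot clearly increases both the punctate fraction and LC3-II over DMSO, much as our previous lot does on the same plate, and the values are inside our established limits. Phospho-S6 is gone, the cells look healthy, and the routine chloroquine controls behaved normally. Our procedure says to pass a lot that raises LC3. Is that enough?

Yes, you can pass it under your existing procedure.

Requiring a rise becomes unsafe when cells have high basal autophagic flux, as in some renal carcinoma lines where a third or more of untreated cells are punctate. An active mTOR inhibitor can then speed the removal of autophagosomes more than their formation, so puncta and LC3-II drop within hours. With such cells, you would establish the direction using trusted drug before writing limits, and check that chloroquine prevents any drop.

Your baseline is about 3%, which is ordinary for normal kidney cells. There is no large standing pool of autophagosomes to clear, and the familiar increase is what you should expect. Your previous lot confirms that direction at your dose and time, while the loss of phospho-S6 independently shows that mTOR signalling was inhibited.

Record the treated-to-DMSO ratios for both lots, file the control results and release the material. If your test dose is saturating, describe the lot as active. A claim of equal potency would need a dilution series read by phosphorylation.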